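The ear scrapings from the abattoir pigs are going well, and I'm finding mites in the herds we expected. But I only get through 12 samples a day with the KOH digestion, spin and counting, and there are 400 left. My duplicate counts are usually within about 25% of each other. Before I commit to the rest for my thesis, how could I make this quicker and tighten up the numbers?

I'd batch the digestions and count in a gridded dish. Your duplicates may already be near the limit set by chance, since two counts averaging 30 mites typically differ by about 20%.

1. Time one run. If digestion dominates, stagger racks of 12 using a fixed weight of crust, say 0.5 g in 10 mL of 10% KOH. Try overnight at room temperature, or about an hour at 37 to 40°C, checking that larvae stay recognisable.

2. If counting dominates, use a stereomicroscope at 20 to 40 times magnification and skip life stages unless your thesis needs them. Sugar flotation helps with heavy debris, but can lose mites.

3. Aim to count about 100 mites, which gives roughly 10% counting error. Read the whole sediment for light samples and measured aliquots for heavy ones, mixing immediately before pipetting because mites settle.

4. If high counts still disagree, compare two aliquots of one digest with two separate digests. Disagreement mainly between digests points to patchy crust, so chop and mix it before weighing.

Compare old and new methods on about 20 split samples before switching, then duplicate only a random tenth and report mites per gram. If recovery drops, keep your current digestion and just batch it. If you only need prevalence, stop at the first mite, which saves the most counting time.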